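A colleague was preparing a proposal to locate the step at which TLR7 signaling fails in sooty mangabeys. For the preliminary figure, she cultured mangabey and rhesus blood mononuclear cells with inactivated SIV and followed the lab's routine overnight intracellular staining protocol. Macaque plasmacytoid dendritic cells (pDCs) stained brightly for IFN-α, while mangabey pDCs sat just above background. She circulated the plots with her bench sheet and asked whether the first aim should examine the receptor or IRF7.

Neither aim is justified yet. Her bench sheet shows that brefeldin A went in at 8 hours, and anything secreted before then was invisible to the stain. Both species induce IFN-α strongly within 2 hours, but mangabey expression then declines while macaque expression persists. An intact pathway that switches off early could produce her plots.

She should repeat the experiment, above all moving the block forward.

1. Isolate and stimulate cells straight after collection, keeping handling times equal between species. A wait of a few hours may sharply reduce mangabey responses.
2. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL, alongside unstimulated and microvesicle controls and a 10 µM CL097 positive control.
4. Two hours later, give every well 10 µg/mL brefeldin A. Earlier addition has not been validated.
5. At 18 hours, score IFN-α among live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

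Background should stay under 2%, and CL097 should turn about half the pDCs positive in either species. With virus, she can expect roughly two thirds in macaques and two fifths in mangabeys, with wide variation among mangabeys and lower values for some strains.

Before writing about a defect, she also needs IFN-α mRNA from unblocked cultures at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression in stimulated cells divided by that in unstimulated cells. She should present size and duration separately, since overnight staining blends them.

The evidence on block timing and processing delay is thin, so timing may not explain her whole gap. She can check by splitting one draw among 2-, 4- and 8-hour blocks and holding some blood for later processing. If early blocking restores staining, the proposal should ask why the mangabey response ends sooner.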